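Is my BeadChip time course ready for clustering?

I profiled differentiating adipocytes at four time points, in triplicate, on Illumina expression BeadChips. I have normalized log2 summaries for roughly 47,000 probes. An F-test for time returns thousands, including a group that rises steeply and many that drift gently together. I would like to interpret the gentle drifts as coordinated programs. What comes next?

Check whether the drifting genes simply share a brightness. Normalized summaries can retain intensity-dependent bias, especially with one-sided regulation. If that bias varies with time, unchanged genes pass your test and cluster beautifully.

Compute r, each probe's mean after dropping its three highest and three lowest values. For every sample x, plot M = x − r against A = (x + r)/2. Compare time-point means similarly. Flat trends at zero mean you can proceed.

Otherwise, start with your N noncontrol probes, rank them within samples, and delete the (N − 5000)/4 with the largest rank variance over all twelve. Repeat on freshly ranked survivors until 5,000 remain. Fit each sample's lowess curve f(A), span 0.25, to this single set, because an all-probe fit could absorb real differentiation. Widen the span toward 0.5 if intensity coverage is patchy. Rerun the F-test on x − f(A) for all probes.

Support for this correction comes from Affymetrix data and simulations, so verify on your platform that curves track the invariant points, plots straighten and triplicates agree better.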